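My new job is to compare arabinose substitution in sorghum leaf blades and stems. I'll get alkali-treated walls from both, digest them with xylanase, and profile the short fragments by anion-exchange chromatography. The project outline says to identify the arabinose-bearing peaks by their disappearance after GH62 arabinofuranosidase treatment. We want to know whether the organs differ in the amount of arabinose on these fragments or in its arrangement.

I could confuse arrangement with amount here. In fragments like these, at least one GH62 strips lone α-1,3-arabinoses and leaves side-by-side ones. If ours does that, the organ with more clustering could appear to have less arabinose.

So I need a GH51 too, as that family has a member known to remove both kinds. Each leaf and stem digest becomes three aliquots: 2 μM GH62, 2 μM GH51 and no enzyme, all kept for 24 h at 21 °C.

Would the difference reveal spacing? Not every lab gets this contrast, so I'll first try a mixture of known lone and paired arabinose fragments. They can collapse to the same backbone, so I'll measure each parent peak. Only if GH62 spares just the pair while GH51 digests both will I provisionally call GH51-only sorghum peaks crowded. Linear standards and tandem mass spectrometry will then test those calls. Anything surviving both enzymes might have xylose-capped arabinose and gets a CgGH3 xylosidase digest.

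I'll order the GH51 and standards today and hold the sorghum until they've been run.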